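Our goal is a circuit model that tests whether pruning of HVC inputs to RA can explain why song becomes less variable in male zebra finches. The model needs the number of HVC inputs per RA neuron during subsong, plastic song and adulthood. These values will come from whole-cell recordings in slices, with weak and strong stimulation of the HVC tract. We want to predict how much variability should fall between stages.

The prediction rests on the input counts, and those include only fibers we can stimulate. A straight parasagittal cut may give smaller maximal currents than one tilted by 26°, which would leave the model with too few connections. Because the size of that difference is unknown, we will choose the plane before collecting model parameters.

In a few males of equal age, one hemisphere will be cut straight and the other glued dorsal side down to a 26° ramp. Side and cutting order will alternate, and the search for the best electrode pair will follow one routine. Each slice will contribute maximal and single-fiber currents from several cells, because maxima vary widely.

A plane recruits more inputs if its maxima are consistently greater while single-fiber currents stay similar. Should the tilt show no benefit, we will check its direction before deciding.

All three stages will then be recorded in the better plane. We will divide each cell's maximal current by the mean single-fiber current for its age, assuming linear summation, and enter the resulting counts in the model as lower bounds.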